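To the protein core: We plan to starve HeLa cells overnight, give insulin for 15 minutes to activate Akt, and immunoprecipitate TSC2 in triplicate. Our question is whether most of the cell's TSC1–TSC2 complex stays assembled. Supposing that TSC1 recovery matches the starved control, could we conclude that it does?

Reply: Your measurement merges molecules that a regulator is touching with many that it isn't, and such totals can conceal a subgroup's response. Cell biologists similarly underestimate how well rest protects against stress when their "cycling" group includes cells that later stop and survive well. Here, the few complexes on Akt could shed TSC1 unnoticed, and finding that would take an Akt pulldown.

However, you are asking about the majority. Even if every Akt-bound complex, an estimated less than 1% of the total, fell apart, your answer would stand. Keep TSC2 as bait, blot both subunits, and compare TSC1/TSC2 across your triplicates. A steady ratio supports the conclusion that most complexes remain assembled after insulin.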